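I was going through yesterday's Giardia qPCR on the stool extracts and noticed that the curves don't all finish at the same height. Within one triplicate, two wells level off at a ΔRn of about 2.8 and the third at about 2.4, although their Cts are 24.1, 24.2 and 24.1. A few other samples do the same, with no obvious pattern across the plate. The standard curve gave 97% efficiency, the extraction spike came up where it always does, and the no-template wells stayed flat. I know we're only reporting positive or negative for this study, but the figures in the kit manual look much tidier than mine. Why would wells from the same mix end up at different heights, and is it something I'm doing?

Nothing is wrong, and a spread of 2.4 to 2.8 is ordinary. By the plateau, the reaction is running out of steam, so tiny differences between wells have had many cycles to build up. Small variations in volume, bubbles, the seal and the optics also change the final signal, and manuals tend to show their prettiest runs.

Ct is read much earlier, during exponential growth, and yours agree within 0.1 cycle, which shows good pipetting. With 97% efficiency, a normal spike and flat no-template wells, you can report the run as it stands.

Spinning the plate and pressing the seal down firmly may tidy the curves a little. I'd only look closer at a well whose Ct disagrees with its partners or whose trace creeps upward without a proper S shape.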